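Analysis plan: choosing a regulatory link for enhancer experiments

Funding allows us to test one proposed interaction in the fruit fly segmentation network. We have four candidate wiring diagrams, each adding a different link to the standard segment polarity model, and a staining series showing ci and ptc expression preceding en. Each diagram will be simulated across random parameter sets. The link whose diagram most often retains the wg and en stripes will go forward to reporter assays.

Before ranking, we will equilibrate the early regulators separately for every diagram and parameter set. Starting them at zero can cut success severalfold by letting en escape repression, so a link could win merely by cushioning that artifact. We will solve numerically for the one-cell steady state of ci, ptc, CI, CN and PTC without EN or HH, assign it only outside the en stripe, and then seed wg and en. These runs will determine the choice. Because the effect may differ among diagrams, we will also report zero-start rankings from matching draws.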